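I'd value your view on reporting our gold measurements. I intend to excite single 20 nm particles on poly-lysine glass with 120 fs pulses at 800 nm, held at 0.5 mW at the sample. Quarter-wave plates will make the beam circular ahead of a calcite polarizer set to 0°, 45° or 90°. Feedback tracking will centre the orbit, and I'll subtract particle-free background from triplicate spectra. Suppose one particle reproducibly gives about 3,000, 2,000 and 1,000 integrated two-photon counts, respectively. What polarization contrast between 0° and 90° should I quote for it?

Because two-photon emission scales roughly with the square of excitation intensity, a threefold signal difference would require about a 1.7-fold intensity change on rotating the polarizer. Circular input makes transmission nearly independent of angle, and holding 0.5 mW at the sample removes the remaining power variation. A residual error of 5% would change the signal by only about 10%. Tracking likewise limits errors from beam displacement, so altered excitation is an unlikely explanation.

Polarization photometry, as used for fluorescent dyes, assumes an emitter that stays unchanged during measurement. Gold can instead heat and reshape under femtosecond pulses. However, a nearly spherical 20 nm particle absorbs weakly at 800 nm, far from its plasmon resonance. Assuming a typical 80 MHz source and tight focus, a rough estimate is heating of the order of ten kelvin per pulse. A resonant rod or aggregate would heat more, but reshaping would cause irreversible drift, contrary to the reproducible readings.

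The dye picture also assumes a single transition dipole, which gold need not have. A perfect sphere would show no in-plane preference, whereas real particles have facets and elongation, or may be unresolved pairs, and the nonlinear response magnifies such asymmetry. This limits inferences about shape, but an empirical contrast needs no dipole model. Polarization-sensitive detection could modify the value if the emitted polarization rotates with the excitation, though gold luminescence largely follows the particle's own plasmon modes.

The contrast to quote is (3,000 − 1,000)/(3,000 + 1,000) = 0.50, equivalent to a 3:1 ratio between 0° and 90°. State that definition, give the uncertainty from the triplicates, and describe it as the background-subtracted two-photon excitation contrast of this particle at 800 nm and 0.5 mW. The 45° reading is consistent with a smooth angular dependence, although a full rotation would be needed to establish the maximum contrast.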